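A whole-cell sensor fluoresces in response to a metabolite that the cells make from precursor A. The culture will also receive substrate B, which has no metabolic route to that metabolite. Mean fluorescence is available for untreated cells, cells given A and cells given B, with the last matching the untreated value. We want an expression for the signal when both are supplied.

B was tested only when there was no response to amplify. Write fluorescence as background plus precursor response, S, which B multiplies by E. Then F_A = F_none + S and F_AB = F_B + ES, so

E = (F_AB − F_B)/(F_A − F_none).

Finding E therefore requires the mixture. Measure all four conditions in replicate, below saturation, and test whether E equals 1. In C. glutamicum ΔcatB, even 0.1 mM quinate amplifies benzoate's muconate signal, unless deleting qsuB blocks its diversion to protocatechuate. Other systems need their own measurement.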